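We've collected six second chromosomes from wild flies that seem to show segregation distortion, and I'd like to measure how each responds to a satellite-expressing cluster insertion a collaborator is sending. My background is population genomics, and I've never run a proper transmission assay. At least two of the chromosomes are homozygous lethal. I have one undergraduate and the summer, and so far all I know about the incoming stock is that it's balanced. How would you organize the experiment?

I'd compare each wild chromosome's transmission from brothers with and without the insertion, against one marked, drive-sensitive homolog. The test males are heterozygous, so the lethality doesn't matter. Keep the wild chromosomes over CyO.

Ask your collaborator now for the insertion's chromosome, marker, balancer and satellite identity, and for the parental or empty-insertion stock as a control. Request a marker-free version too, since a strongly expressed marker like 3xP3-DsRed inside a cluster may mask an effect on drive even when the satellite small RNAs are overexpressed. This may not affect your construct, but test without the marker before trusting a negative result. If it has loxP flanks, start a Cre cross on arrival, cross Cre out, and confirm excision and insert retention by PCR.

While waiting, confirm drive against a sensitive tester. If these are SD chromosomes, use a cn bw stock with a verified sensitive Responder allele, and include SD-72 or another known driver plus a nondriver. Don't measure drive against CyO, whose sensitivity and viability confound the result.

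If the insertion is on the third or X, put it into the tester background, allowing two or three generations, and cross heterozygous virgins to wild/CyO males. Collect straight-winged sons with and without the insertion, genotyping by PCR after mating if it's unmarked. Bringing it through the mother matters because maternal piRNAs can prime cluster activity. Noncarrier brothers get those piRNAs too, so include sons of control mothers. If it's on the second, compare wild/insertion with wild/parental males, first checking that the parental chromosome is sensitive. If it isn't, recombine the insertion onto the tester through females.

Cross single males, three to five days old, to two or three cn bw virgins at 25°C. Transfer after four days, clear four days later, and count each vial through day 18, blind to genotype. With a cn bw homolog, red-eyed offspring carry the wild chromosome and white-eyed offspring the tester. Aim for 15 males per genotype and about 100 offspring each, split across two blocks containing every genotype. Add a few reciprocal crosses with heterozygous females to check viability, allowing for recombinants.

Analyze counts with a beta-binomial model including chromosome, insertion, their interaction and block, since the male is your replicate. With controls, that's about 24,000 flies, so if time runs short, keep the three clearest drivers. Start expanding the tester today, because virgins will be your bottleneck.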